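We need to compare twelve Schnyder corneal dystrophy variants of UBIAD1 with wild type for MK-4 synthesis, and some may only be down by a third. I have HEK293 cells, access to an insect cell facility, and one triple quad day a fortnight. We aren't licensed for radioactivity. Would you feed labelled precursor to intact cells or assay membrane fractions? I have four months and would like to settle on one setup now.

I would feed labelled precursor to intact HEK293 cells. Making thirteen baculoviruses and replicate membrane preps could take half your time, and variation between preps could easily hide a one-third drop.

Use transient transfection, with the same vector and small tag throughout. In 12-well plates, start with 0.5 µg DNA per well, add 1 µM menadione-d8 after 24 hours, and harvest about six hours later. Wash the cells, reserve some lysate for protein and a quantitative blot, and extract the rest with ethanol and hexane under dim light. Measure MK-4-d7, adding an internal standard such as ¹⁸O-labelled MK-4 or deuterated K1 before extraction. Take care when ordering, because the usual MK-4-d7 internal standard is identical to your product.

Spend the first instrument day on wild type, varying DNA, dose and time to find where product is proportional to both expression and time. Otherwise, limiting substrate will make weak variants look normal. Check that you can detect a one-third reduction in wild-type expression, and aim for a signal ten times that of empty vector. If endogenous activity is too high, use a UBIAD1 knockout pool.

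Then run five or six independent transfections with duplicate wells, each including all twelve variants, empty vector and extra wild-type wells. That is about 32 samples per experiment, so two experiments plus standards fit into roughly twelve hours with an eight-minute method. Store extracts at −80 °C, and you should need only four or five of your eight days. With CVs near 15%, this gives you a good chance of resolving the milder variants. Subtract background and analyse log values with experiment as a block, using Dunnett's test.

Report activity both before and after normalising to UBIAD1, since Schnyder variants can accumulate in the ER. Membranes are the better choice if you need GGPP kinetics or must separate catalysis from mislocalisation, and you could make those from the same HEK293 cells for two or three interesting variants.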